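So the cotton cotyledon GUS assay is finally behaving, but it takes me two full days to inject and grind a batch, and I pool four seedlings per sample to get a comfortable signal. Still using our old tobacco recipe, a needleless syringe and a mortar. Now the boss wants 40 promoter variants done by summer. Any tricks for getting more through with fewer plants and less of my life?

Check your Agrobacterium strain first. If the tobacco recipe uses GV3101, try LBA4404, which can give several times more GUS in upland cotton cotyledons and may end the pooling. It also provokes more wound response, so if you're studying stress regulation, EHA105 is the compromise.

Then replace the mortar with leaf discs, a bead mill and a plate assay. Punch three or four discs per seedling into 2 ml tubes or a deep-well block with steel beads, freeze, and shake twice for a minute at 25 to 30 Hz. Add about 300 µl of GUS extraction buffer with 2% PVPP to bind cotton's phenolics, then spin. Assay 10 to 20 µl with 1 mM MUG at 37°C, stop aliquots in 0.2 M sodium carbonate at two or three times, and read in black plates at 365 nm excitation and 455 nm emission. A longer incubation also helps with weak samples, provided the rate stays linear.

Next, try vacuum infiltration. Nick the cotyledon undersides, invert a pot of seedlings into the suspension with 0.01% Tween 20, pull a vacuum for two minutes and release slowly. Repeat until they look soaked. Save Silwet L-77 for inadequate signal, as it can also induce wound genes. Vacuum needs a few hundred millilitres per construct, so the syringe may still win for only a handful of plants.

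The gain from a new strain is uncertain, so run one pilot on seedlings about 10 days old, comparing strains, syringe with vacuum, OD600 0.5 with 1.0, and harvest on days three to five, all with 165 µM acetosyringone. Include a weak promoter and your current method, and switch only where the results hold up. Then keep one strain for all 40 variants.

Pooling also averages out uneven delivery, so when you go to single seedlings, mix in a constant 35S luciferase strain as a normaliser and use a lysis buffer compatible with both assays. Screen ten variants per batch with six seedlings each, always including the full-length and promoterless controls. Four batches cover the set, and then you can repeat the interesting ones twice. Frozen discs keep at minus 80°C, so assay them together.

If the variants aren't cloned yet, use a dual-luciferase vector with both reporters on one T-DNA. It costs more per sample, but is more sensitive and normalises better.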